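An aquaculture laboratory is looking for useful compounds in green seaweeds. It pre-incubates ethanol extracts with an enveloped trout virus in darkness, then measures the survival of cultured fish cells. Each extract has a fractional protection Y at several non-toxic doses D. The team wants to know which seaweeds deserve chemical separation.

Green tissue contains chlorophyll, which breaks down into pheophorbide A. An extract with pigment mass fraction f, measured by calibrated HPLC at 650 nm, therefore delivers c = Df.

Alone, that gives protection P(c) = c^h / (EC50^h + c^h), where h is the slope. Since EC50 can be tens of ng/mL even with dark incubation, traces can produce a high Y unaided. Laboratories disagree on this, so fit both parameters using pure pigment in your own assay.

If nothing else acts, Y ≈ P(Df). Hence, prioritize strongly protective extracts whose Y − P(Df) exceeds its uncertainty, diluting whenever P approaches one.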